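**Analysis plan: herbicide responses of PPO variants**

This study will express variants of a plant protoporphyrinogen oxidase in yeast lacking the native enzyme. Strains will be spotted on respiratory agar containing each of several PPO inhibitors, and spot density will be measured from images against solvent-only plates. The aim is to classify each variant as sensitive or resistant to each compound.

Plate pH will be fixed per herbicide before variants are scored, since a common pH can let wild type grow. In yeast with Bassia scoparia PPO1, pH 3 favors inhibition by saflufenacil and pH 6 favors carfentrazone. If our enzyme behaves likewise, those pairings will apply. A pilot at both values, using 0, 5, 20, 100 and 500 µM with matched DMSO, will identify the lowest dose that suppresses wild type while sparing a known resistant variant. Empty-vector cells must fail to grow untreated. Plates with wild-type growth will be excluded, and compounds lacking a usable condition will be assessed on enzyme or plants.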